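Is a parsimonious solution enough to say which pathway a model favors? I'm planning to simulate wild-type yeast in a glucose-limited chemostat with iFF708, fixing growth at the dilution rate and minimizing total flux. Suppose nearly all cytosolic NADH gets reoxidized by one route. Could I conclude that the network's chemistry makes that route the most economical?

The winning route comes from adding fluxes whose sizes depend on how each equation is written. Doubling coefficients halves that reaction's cost, and rescaling can reroute iFF708's minimum-flux solution. So one run won't support your claim.

Multiply competing NADH reactions by 0.1, 10 and 100, divide their bounds likewise, and compare optimal flux ranges after converting back. Any shift reflects notation.

Metabolite turnover, Σᵢ max(Sₘᵢ, 0)vᵢ for coefficients S and nonnegative directional fluxes v, cancels those factors, though invariance doesn't prove realism. If the route moves, minimize summed intracellular turnover instead.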